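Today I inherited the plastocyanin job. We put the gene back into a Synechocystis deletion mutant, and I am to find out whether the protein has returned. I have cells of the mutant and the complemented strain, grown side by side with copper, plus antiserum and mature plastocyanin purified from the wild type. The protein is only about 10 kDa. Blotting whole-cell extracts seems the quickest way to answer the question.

My instinct is to look for a band level with the purified protein. But that assumes the rest of the sample has no influence on mobility. Lysate can hold a small protein back, so perfectly good plastocyanin might sit high and I would call the complementation a failure. The evidence comes from an E. coli fimbrial subunit in one gel system, so I must let my own gel tell me whether it applies.

I'll split the mutant extract and stir purified plastocyanin into one half before adding sample buffer, aiming for roughly the test band's intensity. My first gel gets four adjacent lanes: pure protein, spiked mutant, complemented strain and untouched mutant. All three extracts get equal cell equivalents.

The spiked lane defines the correct position. I want the complemented strain's band there, with nothing corresponding in the untouched mutant. Any gap between pure and spiked protein is the extract's doing, and repeat runs will set my tolerance. If I remain unsure, I'll spike the test extract too. One stronger band would reassure me, whereas a lasting doublet would suggest incomplete processing or degradation.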